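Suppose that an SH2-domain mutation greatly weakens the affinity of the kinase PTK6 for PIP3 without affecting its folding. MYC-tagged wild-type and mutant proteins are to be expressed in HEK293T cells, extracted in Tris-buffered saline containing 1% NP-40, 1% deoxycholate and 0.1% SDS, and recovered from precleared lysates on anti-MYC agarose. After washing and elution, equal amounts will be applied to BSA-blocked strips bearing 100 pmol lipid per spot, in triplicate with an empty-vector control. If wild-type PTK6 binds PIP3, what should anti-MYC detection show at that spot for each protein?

A lipid overlay detects protein that stays attached to an immobilized lipid through incubation and washing. Anti-MYC reports only the tagged protein, so with equal amounts applied, spot intensity gives a semiquantitative comparison of how well each form of PTK6 is retained. A protein with much weaker affinity binds less and is lost more readily in the washes.

Because the proteins come from mammalian cells, we might wonder whether a partner such as AKT, which binds PIP3, or SRC could copurify and hold PTK6 on the strip. To hide the mutant's defect, that partner would have to accompany a substantial share of the PTK6 and remain attached throughout. Here, extraction in NP-40, deoxycholate and SDS, followed by washing, strips away most transient kinase associations, and the overexpressed PTK6 should greatly outnumber any endogenous partner that remains. Such traces are unlikely to rival direct binding by the wild type or to restore the mutant's signal.

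Wild-type PTK6 should therefore give a clear anti-MYC signal at the PIP3 spot, while the mutant should give a much fainter one, possibly close to background. The empty-vector preparation should give essentially no signal. This pattern should hold across the triplicates and reflects the mutant's weaker PIP3 binding, although the intensity ratio is not a numerical ratio of affinities.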